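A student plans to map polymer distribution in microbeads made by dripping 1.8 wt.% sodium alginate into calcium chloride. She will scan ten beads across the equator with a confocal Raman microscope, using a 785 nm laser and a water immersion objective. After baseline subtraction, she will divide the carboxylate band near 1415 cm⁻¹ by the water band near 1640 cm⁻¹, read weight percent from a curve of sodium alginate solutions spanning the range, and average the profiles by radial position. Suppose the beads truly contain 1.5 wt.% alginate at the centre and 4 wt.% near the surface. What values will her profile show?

The carboxylate band measures polymer, and the water band corrects for changes in focus and collection efficiency, so the profile should read about 1.5 wt.% at the centre and 4 wt.% near the surface.

This could fail if calcium-bound alginate scattered very differently per unit mass from the sodium alginate standards. Calcium binding does shift the carboxylate band slightly upward and can alter its shape. However, crosslinking is ionic, so the number of carboxylate groups per unit of polymer is unchanged, and they remain in a highly hydrated environment. Integrating across the band accommodates the shift, and any remaining intensity difference should be modest beside a nearly threefold concentration gradient. The water reference is also comparable, since both beads and standards are overwhelmingly water.

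The solution calibration is therefore a reasonable one. Her averaged profile should rise from approximately 1.5 wt.% in the core to approximately 4 wt.% just inside the surface, before dropping towards zero as the focus passes into the surrounding liquid.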